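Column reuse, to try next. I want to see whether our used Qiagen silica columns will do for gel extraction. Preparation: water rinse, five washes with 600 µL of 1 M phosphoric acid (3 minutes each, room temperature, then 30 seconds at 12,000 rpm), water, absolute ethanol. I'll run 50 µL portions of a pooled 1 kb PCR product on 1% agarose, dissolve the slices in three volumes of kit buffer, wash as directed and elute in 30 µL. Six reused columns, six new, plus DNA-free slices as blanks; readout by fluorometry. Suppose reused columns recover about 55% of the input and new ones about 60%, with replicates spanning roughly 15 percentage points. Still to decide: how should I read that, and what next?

Let's put the five-point gap beside the scatter. A 15-point range among six columns suggests a standard deviation near six, giving a rough 95% interval of eight points either side of the difference. We could have equal performance or a loss of a dozen points, but hardly a failed column.

Could leftover acid spoil recovery? Binding favours acidic conditions anyway, and the water, ethanol and kit washes should clear it before elution. Recovery close to that of new columns argues against much residue or silica damage.

Could old DNA inflate the yield? It would need to supply tens of nanograms to matter against an input of several hundred. That is unlikely after five acid washes, and blank slices on reused columns would reveal it. Fluorometry would, however, miss traces that PCR can amplify.

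With blanks at background, we can read this as comparable, useful recovery, adequate for routine gel extraction. Next we should confirm an intact 1 kb band, try the eluate in the intended ligation or sequencing reaction, and run qPCR for the previous DNA on blank eluates. Then we can track recovery over further reuse cycles, keeping new columns for contamination-sensitive work.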